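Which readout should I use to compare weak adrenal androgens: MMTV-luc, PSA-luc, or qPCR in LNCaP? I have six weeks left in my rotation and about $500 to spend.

I'd use MMTV-luc in CV-1 cells, where its large induction makes weak agonists easier to rank. PSA-luc usually gives a smaller window and can stay nearly silent at 1 nM DHT, so it may miss weak agonists. That varies between labs, so pilot your reporters with DHT first. LNCaP's T878A receptor distorts steroid comparisons.

1. Borrow wild-type AR, MMTV-luc and Renilla plasmids, saving your money for steroids and luciferase reagent. If using COS cells, where MMTV background can be high, also borrow a tandem-element reporter such as GRE2-TATA-luc.
2. Transfect cells in 96-well plates with about 100 ng DNA per well, using 5% charcoal-stripped serum.
3. Treat in triplicate for 24 hours with 0.1 nM to 10 µM steroid. Include vehicle, a DHT curve starting at 1 pM, and no-AR controls, since MMTV also responds to other steroid receptors.
4. Run three independent transfections, reporting EC50 and maximum relative to DHT.

Cells can convert precursors into stronger androgens, so potency depends on the line. Choose LNCaP qPCR for KLK3 if activity in prostate cancer cells is your real question.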